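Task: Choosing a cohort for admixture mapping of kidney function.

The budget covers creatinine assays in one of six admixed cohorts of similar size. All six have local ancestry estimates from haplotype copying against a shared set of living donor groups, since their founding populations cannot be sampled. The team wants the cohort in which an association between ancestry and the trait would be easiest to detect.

The usual choice is the cohort with the highest Fst between inferred sources, but that may say almost nothing about ancestry accuracy. Donors equally related to both sources give blurred calls, which cost mapping power. Calculate Rst, the mean across panels of (A − B)² / [0.5 × (A + B)], where A and B are a panel's Fst to each source. Favour cohorts where both Rst and expected accuracy are high, since low Rst can signal overconfidence. Rst predicts only modestly and evidence is limited, so simulate admixture with the true sources withheld before committing.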